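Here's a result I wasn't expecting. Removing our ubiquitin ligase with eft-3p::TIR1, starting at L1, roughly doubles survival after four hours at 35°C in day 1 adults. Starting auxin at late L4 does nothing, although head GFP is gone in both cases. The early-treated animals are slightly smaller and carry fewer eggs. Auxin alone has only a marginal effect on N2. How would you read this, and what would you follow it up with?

I'd suspect an indirect effect of altered development. Smaller animals with fewer eggs may be younger, underfed or reproducing less, all of which can change heat tolerance. However, early treatment also lasts longer, and losing head GFP doesn't establish depletion elsewhere.

First, repeat with animals matched by L4 vulval morphology, checking gut and hypodermal depletion and including TIR1-only worms on auxin. Then compare auxin from L1 to L4 only, confirming that GFP returns, with an equally long adult exposure, each against age-matched controls. Protection after the larval pulse supports a developmental role, while protection after prolonged adult treatment suggests a slowly accumulating substrate.

If the effect survives staging, measure pumping and brood size, test dependence on daf-16 and hsf-1, and map the tissue with intestinal and neuronal drivers. If germ cells express the ligase, check their GFP and add sun-1p::TIR1, since prolonged auxin with eft-3p can deplete germline protein too, though not in every lab's hands.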